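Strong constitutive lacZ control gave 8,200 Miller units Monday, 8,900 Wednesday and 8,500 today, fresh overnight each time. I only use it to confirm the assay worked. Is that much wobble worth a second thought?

No, that's very good reproducibility. Your three values are all within about 4% of their mean, and Miller assays on independent cultures commonly vary by 10 to 20% from day to day.

Keep logging the control and carry on. I'd only look into it if it fell outside roughly 7,000 to 10,000 or drifted steadily one way, in which case check the ONPG, harvest OD and reaction timing first.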